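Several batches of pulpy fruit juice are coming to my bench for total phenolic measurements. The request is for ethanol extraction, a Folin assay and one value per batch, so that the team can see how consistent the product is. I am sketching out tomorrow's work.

Clearing the extracts first is tempting, but in one such juice, and perhaps others, it leaves Folin readings about a fifth to a third lower than filtering afterwards. Both nylon filtration and fast centrifugation do this, so what I need to change is the timing.

I will treat the higher values as specific to the procedure, their accuracy being unconfirmed. Tomorrow I will develop the colour fully in the uncleared extracts, put samples, standards and blanks through 0.22 μm Nylon 66, and read straight away at 760 nm.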